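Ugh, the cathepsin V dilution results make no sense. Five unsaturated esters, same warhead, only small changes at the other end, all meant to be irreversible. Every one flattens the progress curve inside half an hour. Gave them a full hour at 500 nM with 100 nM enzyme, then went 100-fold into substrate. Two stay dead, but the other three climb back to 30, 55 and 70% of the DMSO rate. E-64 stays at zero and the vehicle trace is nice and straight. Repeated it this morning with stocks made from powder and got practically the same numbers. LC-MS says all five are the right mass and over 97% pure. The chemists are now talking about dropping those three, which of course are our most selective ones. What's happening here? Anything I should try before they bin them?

My best bet is that an hour is too short for those three. A flat progress curve shows that the enzyme is occupied, but an unsaturated ester can need many more hours to become irreversible. Your controls and fresh stocks make an assay fault unlikely, and I wouldn't bin them yet.

The likeliest explanation is tight binding with slow bond formation, since small distant changes can shift the warhead away from the cysteine. The fraction that hasn't reacted then recovers. Next is a covalent addition that reverses. A third possibility is that the enzyme hydrolyses the ester to a much weaker acid, which matters with only five equivalents of compound.

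Repeat the dilution after one hour and about 12 hours, with E-64, a known reversible inhibitor and one of the dead compounds alongside. Check that cathepsin V survives that long, and use equally aged vehicle controls so that enzyme decay doesn't count as inactivation. Recovery that shrinks towards zero suggests slow irreversible chemistry, and if it's only partway down, add a later point. Unchanged recovery suggests an equilibrium, while increasing recovery suggests compound consumption, which you can check by looking for the acid by LC-MS.

You also still have 5 nM compound after dilution, so a fully reversible inhibitor with low nanomolar affinity could give exactly these partial recoveries. Add a control with 1 nM enzyme and 5 nM compound mixed directly in substrate. If both traces settle at the same rate, carryover explains the plateau. Try a 1,000-fold dilution too, if signal allows.

A slow reversible inhibitor can also give low recovery at 12 hours, so look for upward curvature after dilution. If it's still unclear, run denaturing intact-protein MS at both times, before and after removing free compound. A persistent adduct matching the inactive fraction supports irreversible inhibition, although a missing adduct can't exclude a labile bond.

Ask the chemists to hold them for the overnight experiment. Their selectivity may come from relying more on recognition than reactivity, and a selective inhibitor with slow inactivation or a slow off-rate could be your best lead.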